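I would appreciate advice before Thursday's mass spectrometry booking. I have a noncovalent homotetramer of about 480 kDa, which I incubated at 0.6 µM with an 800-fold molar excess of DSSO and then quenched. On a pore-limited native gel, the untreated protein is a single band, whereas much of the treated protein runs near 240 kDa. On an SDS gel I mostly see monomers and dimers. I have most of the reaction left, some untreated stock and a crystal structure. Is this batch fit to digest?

The customary rule is to reject any batch with subcomplex bands, but that assumes the pieces existed before you loaded the gel. A DSSO-treated tetramer can hold together in solution and separate into dimers only during the run. The evidence for this is narrow and your dissociation could be real, so let gel filtration settle it.

Your first job is to pass the reaction and the untreated stock separately through one size-exclusion column, in physiological buffer and at similar concentrations. The resin must distinguish 240, 480 and 960 kDa. Judge against the untreated peak, since calibration standards may differ from your protein in shape.

Should the treated protein emerge where the control does, pool that peak and keep your booking. Do not be put off if the pool gives dimers on a native gel again. Should you find aggregates or smaller species as well, take only the well-separated tetramer fractions, and abandon the batch only if the yield is inadequate. If the stock itself dissociates on the column, use a different solution technique, such as analytical ultracentrifugation, at 0.6 µM.

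Next, compare treated and untreated protein on reducing and nonreducing SDS gels so that you do not count disulfides as cross-links. Your monomers and dimers do not imply a failed reaction. The contact between dimers may be small or free of lysines, which you can inspect in your structure. Raising the DSSO dose will not bridge a surface with nothing to react with.

Cut out and digest the monomer and oligomer bands individually. Anything linked in the reduced monomer is intrasubunit. Before labeling a link intersubunit, extract its ion signal and confirm that the monomer lacks it.

Afterward, check that most linked alpha carbons lie within roughly 26 Å. Outliers may reflect motion, model errors or a second conformation, which the column cannot exclude. An interface without links may still be present.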